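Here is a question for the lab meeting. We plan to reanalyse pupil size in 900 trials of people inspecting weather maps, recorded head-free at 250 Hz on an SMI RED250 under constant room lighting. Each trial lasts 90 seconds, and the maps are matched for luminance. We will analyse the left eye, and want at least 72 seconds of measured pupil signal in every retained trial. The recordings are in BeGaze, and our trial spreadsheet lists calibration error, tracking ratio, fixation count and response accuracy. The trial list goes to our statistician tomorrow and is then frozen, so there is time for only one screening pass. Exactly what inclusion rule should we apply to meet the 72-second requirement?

Seventy-two seconds out of ninety is 80%, which makes the tracking ratio column look like a ready answer. But that ratio describes how often the system reported a gaze position. You need to know how long it measured the diameter of the left pupil, and those can differ.

Gaze estimation relies on corneal reflections as well as the pupil, so a failure of gaze need not be a failure to see the pupil. More seriously, in a binocular recording, the summary may reflect the right eye or combined gaze. Someone turning their head could lose the left eye for a long stretch and still have a good ratio. I cannot tell how often that happened from your spreadsheet, and raising the cutoff would discard good trials without guaranteeing the remainder.

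The other columns cannot fill the gap. Calibration error concerns where gaze lands, fixation count depends on how people explore the map, and accuracy concerns their answers. Constant lighting and matched luminance help you interpret pupil size, but do not show that it was recorded. Viewing angle can distort diameter, although that is a matter for the analysis and does not change this duration rule.

The sample export from BeGaze can give you left pupil diameter directly, and counting it across 900 trials takes one short script. At 250 Hz, each sample represents four milliseconds, so a complete trial has 22,500 and you need 18,000. Zeros and interpolated values could pass for measurements if you merely counted filled cells. Using an absolute count also stops a truncated recording from passing on a flattering percentage.

I would therefore retain a trial only if its 90-second window contains at least 18,000 raw samples with a finite, positive left pupil diameter, counted before interpolation and excluding samples marked as left-eye blinks or invalid. Make that your single screening pass. As it runs, have the script confirm from the timestamps that samples are normally four milliseconds apart. I am confident that this meets the requirement as you have stated it, though I cannot predict how many trials will survive.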